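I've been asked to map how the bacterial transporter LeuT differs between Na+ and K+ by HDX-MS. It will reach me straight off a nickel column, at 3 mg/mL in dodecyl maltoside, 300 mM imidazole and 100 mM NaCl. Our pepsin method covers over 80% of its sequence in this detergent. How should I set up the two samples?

Poor coverage is the standard fear with membrane proteins, but 80% will do.

What I need to think about is the stock's contents following the protein into two different states. A common background disappears from a difference only when both states feel it alike. Otherwise I'd be measuring the ion's effect plus a changed response to the background.

Thirtyfold dilution would leave 10 mM imidazole, as well as about 3 mM sodium in my K+ sample. In the related human serotonin transporter, imidazole increases exchange in K+ but scarcely in Na+. With no known mechanism, I can only suspect it in LeuT, where it could inflate apparent flexibility or hide protection.

So I won't count on matched carryover cancelling. I'll use size exclusion into each ion buffer, keep detergent and lipids constant, and confirm ligand binding. Before adopting simple dilution for later batches, I'll test both ions with and without imidazole, restored at carryover levels and matched pH. If dilution is acceptable, the ion difference should stay the same within error.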